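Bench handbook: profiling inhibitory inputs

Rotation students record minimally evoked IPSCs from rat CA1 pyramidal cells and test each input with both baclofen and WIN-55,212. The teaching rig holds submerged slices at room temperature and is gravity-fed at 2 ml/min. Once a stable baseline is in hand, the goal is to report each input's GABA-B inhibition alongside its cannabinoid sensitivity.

These IPSCs shrink as agonists reduce GABA release, and recover as the agonists clear. Reserving WIN for last can be unnecessary with 2-minute pulses at 10-12 ml/min and 32 °C. This rig is cool and slow, so the customary order stands.

1. Test 10 µM baclofen first, because its effect is readily reversed.
2. Substitute 5 µM CGP55845, because restored amplitude argues against rundown.
3. Finish with 1 µM WIN for at least 10 minutes, because it equilibrates slowly.
4. Replace the slice, because retained WIN would affect subsequent cells.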